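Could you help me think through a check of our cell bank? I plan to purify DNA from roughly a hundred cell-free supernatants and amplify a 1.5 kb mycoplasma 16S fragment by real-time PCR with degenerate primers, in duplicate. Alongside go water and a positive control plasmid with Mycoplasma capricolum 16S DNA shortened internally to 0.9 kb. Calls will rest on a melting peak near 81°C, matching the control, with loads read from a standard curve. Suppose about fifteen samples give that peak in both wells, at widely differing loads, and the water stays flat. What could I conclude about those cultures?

The reagent I'd look at hardest is the control plasmid, because it is also a concentrated template that would give the same melting peak if it strayed into a sample. Could it explain fifteen positives? Contaminated master mix should affect the water, and stray aerosols would tend to give late signals in single wells. Agreement between duplicates at widely differing loads would require substantial transfers into particular extracts while sparing about eighty-five others. That is possible, since the water wasn't extracted, but it is much less likely than ordinary mycoplasma infection.

I also wonder about bacterial DNA in the columns, serum or polymerase, which degenerate primers might amplify. Those materials are shared with the negative samples, though, and should contribute a low, fairly uniform background.

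I would conclude that those fifteen or so cultures are very probably contaminated with mycoplasma, and quarantine them. Before discarding anything valuable, I'd run the products on a gel, where sample-derived 16S will be 1.5 kb and control carryover 0.9 kb. Sequencing would then identify the organism. I'd treat the loads as approximate 16S copy numbers, since the shorter standard may amplify more efficiently and PCR also counts dead organisms.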